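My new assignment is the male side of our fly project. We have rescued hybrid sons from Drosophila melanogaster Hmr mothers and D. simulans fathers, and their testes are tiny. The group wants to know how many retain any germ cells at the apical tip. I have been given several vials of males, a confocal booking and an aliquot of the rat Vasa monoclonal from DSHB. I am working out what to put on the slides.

What would a dark tip mean? With this aliquot, it would mean only that I found no melanogaster Vasa, because the antibody is blind to the simulans version. That matters in hybrid females, where simulans Vasa alone is detectable in germaria and on through stage 3, making inhabited germaria seem deserted. The ovarian evidence is slim, and I cannot assume that testes behave either the same way or differently.

So my scoring reagent has to recognize Vasa from both species. I will validate a rabbit polyclonal on germaria and testes of each, then apply it alongside the monoclonal to the hybrid testes. I will set the gain on hybrid tips to catch faint cells. Of the tips that the polyclonal labels, the proportion left dark by the monoclonal will be its miss rate in males.

Where neither gives signal, I want Traffic jam to identify somatic cells and alpha-spectrin to reveal any spectrosomes or fusomes. My final figure will be occupied testes over testes examined, with the antibody and selection criteria written beside it.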